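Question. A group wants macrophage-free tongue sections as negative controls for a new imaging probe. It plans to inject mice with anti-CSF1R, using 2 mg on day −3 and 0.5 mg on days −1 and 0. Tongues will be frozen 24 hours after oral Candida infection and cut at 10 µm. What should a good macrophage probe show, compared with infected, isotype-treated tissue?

Model answer. The control assumes that a tool selects the same cells everywhere. Such reputations come from surveys of a few sites, and unexamined populations may respond too. A mouse line for deleting genes in brown fat, for example, also acts in the brain's choroid plexus, which routine organ testing overlooks.

Here the unexpected responders are Langerin⁺ dendritic cells. A probe that bound them would lose signal and be wrongly approved as macrophage-specific. A separate fact, which cannot be deduced from the analogy, makes the opposite error possible: Langerin⁻ macrophage-like cells remain at roughly control numbers, so a good probe could be rejected.

Expect substantial staining to persist. In the acutely infected tongue, this short blockade selectively removes Langerin⁺ dendritic cells and does not provide macrophage-free tissue. Why is unknown, and the limited evidence leaves room for partial macrophage loss.

The group should abandon this negative control and assess the probe by co-staining, including Langerin, CD11b and MHCII. CD64 cannot arbitrate, because these dendritic cells express it strongly. Any claimed depletion needs absolute counts of both Langerin⁺ and Langerin⁻ CD11c⁺MHCII⁺ cells from parallel tongues.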